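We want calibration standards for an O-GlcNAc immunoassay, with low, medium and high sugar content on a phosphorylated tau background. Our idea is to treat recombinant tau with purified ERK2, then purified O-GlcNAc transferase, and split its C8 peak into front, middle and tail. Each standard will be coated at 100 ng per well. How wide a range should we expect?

You needn't fear a hydrolase stripping the sugar, as there is no extract in these reactions.

Your series does depend on a faint chromatographic preference showing through all the other differences among the molecules. A mixture already diverse in retention tends to bury such a preference, much as noise buries a weak signal.

ERK2 creates that diversity, which is probably why C8 gives no detectable O-GlcNAc enrichment of phosphorylated tau. Expect three standards with roughly the same sugar content. Their flat response could make you reject a perfectly good assay.

Create the range while tau is still unphosphorylated, when C8 can enrich it. Glycosylate for three days, collect narrow fractions over 20–40% acetonitrile in 0.1% TFA in 25 minutes, and assign pools by mass gain divided by 203 Da. Recycle spare low-sugar material to build up the top standard. Then desalt and phosphorylate each pool separately for five hours at 37°C. The kinase-first route offers only about 1.4-fold more initial glycosylation, whereas this route gives distinct sugar levels, each with roughly 17–19 phosphates.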